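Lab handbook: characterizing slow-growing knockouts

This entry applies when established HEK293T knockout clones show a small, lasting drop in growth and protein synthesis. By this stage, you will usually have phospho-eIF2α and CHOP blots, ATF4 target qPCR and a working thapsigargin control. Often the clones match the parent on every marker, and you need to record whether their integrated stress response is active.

1. Record "markers unchanged," because chronic, weak activation can escape them all. Thapsigargin validates only large responses.
2. Introduce a red reporter bearing ATF4's upstream open reading frames to measure its translation. Include GFP under another copy of the promoter to normalize expression.
3. Collect cytometry on four days, because effects are small. Divide median red/GFP by the same-day parental vehicle value.
4. Inspect both colors, since GFP loss inflates ratios.
5. Score activation when clones reproducibly exceed 1 and both ISRIB and gene re-expression reverse this, linking the signal to pathway and gene.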